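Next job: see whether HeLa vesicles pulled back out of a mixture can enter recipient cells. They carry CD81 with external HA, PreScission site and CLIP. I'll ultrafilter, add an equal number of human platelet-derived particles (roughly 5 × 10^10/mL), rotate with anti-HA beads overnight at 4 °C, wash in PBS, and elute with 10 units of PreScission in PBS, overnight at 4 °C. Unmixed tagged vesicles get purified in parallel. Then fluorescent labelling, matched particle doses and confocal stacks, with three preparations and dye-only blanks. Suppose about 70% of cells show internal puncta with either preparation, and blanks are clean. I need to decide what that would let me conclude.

The straightforward reading is that tagged HeLa vesicles recovered from the mixture can still enter cells. The stacks place the puncta inside, and clean blanks argue against dye aggregates.

Could capture, protease and two overnight incubations have changed uptake enough to undo that? The conditions are mild, with PBS at 4 °C and no acid or detergent, and PreScission recognises a specific sequence that few native surface proteins should expose. Serious damage would most likely reduce entry, yet about 70% of cells would be positive. Both preparations also receive the same capture and elution, so any subtle effect is shared. It would matter for a claim about uptake rates relative to untouched vesicles, but my question is whether recovered vesicles can enter.

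The straightforward reading holds. If the three preparations agree, I can conclude that HeLa vesicles retrieved from the platelet-particle mixture are internalised by recipient cells and, at this dose, reach about the same proportion of cells as tagged vesicles purified without mixing.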